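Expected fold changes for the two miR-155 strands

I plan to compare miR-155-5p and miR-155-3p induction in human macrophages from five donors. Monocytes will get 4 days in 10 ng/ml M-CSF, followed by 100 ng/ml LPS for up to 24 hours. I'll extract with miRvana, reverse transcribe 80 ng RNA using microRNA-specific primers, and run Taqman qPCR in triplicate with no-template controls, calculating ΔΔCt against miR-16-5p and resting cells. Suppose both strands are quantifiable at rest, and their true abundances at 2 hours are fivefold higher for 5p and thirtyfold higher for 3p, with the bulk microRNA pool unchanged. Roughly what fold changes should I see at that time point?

Both results depend on miR-16-5p holding steady under LPS, since a twofold fall in it would double both estimates. However, miR-16-5p is abundant and generally long-lived, so a shift that large within 2 hours is unlikely, particularly with the bulk pool unchanged. A drift of 10–20% would barely affect inductions of this size, and it would cancel when you compare the strands.

You should therefore see roughly fivefold for 5p and thirtyfold for 3p, with some scatter among donors. At near-perfect amplification efficiency, those correspond to ΔΔCt values of about −2.3 and −4.9, with 3p induced about six times as strongly as 5p.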